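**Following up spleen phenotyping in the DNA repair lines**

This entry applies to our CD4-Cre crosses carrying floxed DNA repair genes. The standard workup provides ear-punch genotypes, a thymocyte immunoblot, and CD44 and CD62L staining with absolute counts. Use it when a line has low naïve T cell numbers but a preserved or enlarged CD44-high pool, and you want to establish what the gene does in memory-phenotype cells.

1. Suspect undeleted cells first, because rare escapees can expand and become CD44-high as mutants disappear.
2. Sort naïve, CD62L+CD44+, and CD62L−CD44+ cells from both CD4 and CD8 lineages, young and aged. Replacement can occur early, even with normal frequencies.
3. Run genomic PCR for floxed and deleted alleles on every fraction, because thymic deletion does not establish peripheral genotype. Quantify mixtures by qPCR.
4. Report undeleted populations as outgrowth following mutant failure to persist or compete. Consider altered differentiation only for deleted populations, since only they are mutant.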